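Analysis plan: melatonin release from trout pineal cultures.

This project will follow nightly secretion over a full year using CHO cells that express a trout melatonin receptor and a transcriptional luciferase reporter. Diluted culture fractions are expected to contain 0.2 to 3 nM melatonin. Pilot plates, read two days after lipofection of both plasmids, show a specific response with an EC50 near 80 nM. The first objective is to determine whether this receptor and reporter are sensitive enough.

Sensitivity will be judged in a selected pool with the receptor stably integrated, before any redesign. Transient delivery can make a usable sensor appear a hundredfold or more too insensitive, probably through variable plasmid copy number, which dose optimization does not remove. Support for this comes from a different receptor and host, so we will measure the shift directly.

Receptor and reporter will be integrated on separately marked Sleeping Beauty transposons. Selection will last about ten days, at doses that kill untransfected CHO cells. Pooled, transiently co-transfected and receptor-free cells will then receive vehicle or 1 pM to 10 µM melatonin for about 24 hours, in matched triplicates.

We will fit four-parameter logistic curves with both plateaus defined and compare log EC50 across independent runs. The design passes if responses over 0.2 to 3 nM are graded and distinguishable from the vehicle mean by more than three standard deviations.

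A few dozen clones will then be screened, with amplification reserved for failure in stable cells. Final validation will cover antagonist blockade, pineal culture medium and passage number.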